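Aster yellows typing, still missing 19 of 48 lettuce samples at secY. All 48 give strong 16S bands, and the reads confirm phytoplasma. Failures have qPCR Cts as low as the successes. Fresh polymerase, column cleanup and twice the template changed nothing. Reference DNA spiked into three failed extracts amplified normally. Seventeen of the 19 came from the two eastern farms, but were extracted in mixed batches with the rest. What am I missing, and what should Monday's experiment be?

My best bet is that the eastern farms have a different strain, with mismatches at your secY primer sites. The failures follow geography rather than extraction batch, and your Cts and spikes argue against low titre and inhibition. The spike only shows that the primers work on the reference, while 16S is conserved enough to amplify almost any phytoplasma.

Before Monday, align the 16S reads you already have, failures against successes, and run any sufficiently long ones through iPhyClassifier. You may have another 16SrI subgroup, or a different group that aster yellows secY primers would miss. Identical reads would not exclude secY variation. Then check your primers against secY regions from the closest relatives, particularly at the 3′ ends.

On Monday, take six eastern failures, both other failures, two successes, the reference and water. Run your current assay as usual and with annealing about 3 and 6 °C lower. Alongside it, run a pair that binds elsewhere, ideally the broad-range degenerate secY primers of Lee and colleagues (2010), which sit in the flanking genes. Order those now, and allow about two minutes of extension. If your assay is nested, both pairs are suspects. Include tuf or rp as an independent locus, using primers you already have if possible.

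Rescue by lower annealing or new primers points to mismatch. Sequence the flanking product to see the original binding sites and redesign from there. If only tuf or rp works, use its sequence to identify the lineage and choose matching secY primers. The less likely alternative is degraded DNA from poorer handling of the eastern samples, worth considering only if your 16S amplicon is much shorter than secY. In that case all long targets will fail, and you should re-extract or use shorter overlapping amplicons.

For now, report the 19 as untyped, since frequencies from the other 29 could omit an entire strain.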